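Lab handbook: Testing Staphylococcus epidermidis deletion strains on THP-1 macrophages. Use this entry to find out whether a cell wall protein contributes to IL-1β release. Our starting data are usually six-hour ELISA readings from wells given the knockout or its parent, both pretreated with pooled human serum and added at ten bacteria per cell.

The customary reading is that equal IL-1β at equal input clears the protein. However, macrophages may swallow more of a serum-coated knockout, and the surplus can conceal weaker stimulation by each bacterium.

1. Run both strains opsonized and unopsonized, since coating can change ingestion unequally and can itself reduce IL-1β. Plate inocula and compare growth to confirm comparable exposure.
2. Spin briefly to synchronize contact, and incubate for 30 minutes.
3. Apply antibiotics validated against both strains for one hour, so that only internal bacteria survive.
4. Wash, lyse, and count colony-forming units (CFU). This gives the essential number: percent uptake = 100 × intracellular CFU / inoculum CFU. Confirm by inside/outside staining, because plating misses killed bacteria.
5. Keep parallel wells in antibiotics, then collect IL-1β and CFU together, because survival may differ too.
6. Include cytochalasin D for each strain and coating, and verify that it stops entry, because external bacteria can also trigger release.

Equal release with more knockout inside suggests a hidden contribution if blocking lowers IL-1β. If blocking changes nothing, do not credit uptake.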